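How much does the word "specific" promise? In zebrafish, cxcr4b marks progenitors of paired brain structures called the habenulae. At 28 hours, however, its paired patches are mainly neighbouring pineal neurons, so embryos lacking the progenitors can look normal.

In mice, antibody against Ly6G is used to remove neutrophils. In allergically inflamed lungs, eosinophils also display Ly6G and can be lost, probably directly, so neutrophils receive credit for their work. In each case, a different age or condition brings another population under the same marker.

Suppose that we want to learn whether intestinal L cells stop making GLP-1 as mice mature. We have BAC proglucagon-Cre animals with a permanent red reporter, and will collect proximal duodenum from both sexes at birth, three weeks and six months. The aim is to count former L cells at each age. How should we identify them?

The tempting definition, red but hormone-negative, rests entirely on the lineage label. As in the fish, a neighbouring population could be counted by mistake, and as in the lung, exclusivity in one state would not guarantee it in another. Former L cells would then be overcounted.

This driver does label such neighbours: hormone-negative mesenchymal cells of the villus core, undetected at birth and clustered by about day 18. They can apparently even drive a knockout phenotype. Their arrival would mimic L cells losing their identity with age. Descent from epithelium is unproven, since brief Cre expression in mesenchymal precursors could leave the same mark.

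At every age, stain for GLP-1, vimentin and α-smooth muscle actin. A panel of chromogranin A, HuC/D and CD45 cannot identify these cells. Score epithelium and lamina propria separately and with equal care, using confocal stacks to establish position and shape. Count only red, GLP-1-negative epithelial cells as candidate former L cells, and report labelled stroma as a population of undetermined origin.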